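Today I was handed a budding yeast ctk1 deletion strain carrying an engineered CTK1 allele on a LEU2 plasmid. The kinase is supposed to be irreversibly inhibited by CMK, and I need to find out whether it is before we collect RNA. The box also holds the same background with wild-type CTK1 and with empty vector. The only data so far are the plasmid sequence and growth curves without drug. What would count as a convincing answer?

I should first decide what success looks like. Ctk1 is nonessential, so even full inhibition should only slow growth, as the deletion does. To see that, I need inhibition to last for many generations.

Repeating the growth curves with one dose might not achieve this. In liquid, substrate phosphorylation can start rebounding after about one cell cycle, and a modest defect would vanish into the fitted rate. Dilute cells on drug agar can stay inhibited for days, perhaps because they have so much drug around them. I will therefore use plates.

1. I will pour medium lacking leucine to retain the plasmids. Once it has cooled, half gets 10 mM CMK at 1:1,000, making 10 µM, and half gets 0.1% DMSO.
2. I will equalize the three cultures and spot threefold series side by side, diluting enough to see individual colonies.
3. One pair of plates goes at 30°C for two to three days or until the controls are clear. Another goes at 16°C, where the defect shows best, and will need longer. I will take daily photographs.
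4. I will score colony size and the last growing dilution against each strain's own DMSO plate, since the allele may be weak already. A pass means that CMK shrinks the engineered colonies toward the empty-vector size without affecting wild-type CTK1. An unclear result calls for a range of concentrations in agar.
5. I will immunoblot a Ctk1 substrate from log-phase cells just before adding 20 µM CMK and 15 minutes afterward, with further samples through 90 minutes.

If the blot agrees, we should harvest RNA at about 15 minutes. For later harvests, I will try topping up the drug every 20–30 minutes in the wild-type control too, and blot again. Support for redosing is only qualitative, and labs have not all seen the same behavior, so I need to establish the window in our strain.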